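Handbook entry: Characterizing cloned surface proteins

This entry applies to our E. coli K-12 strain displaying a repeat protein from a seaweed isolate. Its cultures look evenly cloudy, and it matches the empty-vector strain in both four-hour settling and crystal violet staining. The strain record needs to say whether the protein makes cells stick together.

Test pellet dispersal before recording "no effect", because both assays can miss attachments that need close contact.

1. Adjust both strains to OD600 0.5 so that pellets are comparable.
2. Spin 5 mL at 3,200 × g for five minutes to force contact.
3. Keep pellet and supernatant undisturbed, since resuspension erases the signal.
4. Roll at 33 rpm, reading upper-liquid OD600 periodically for two hours to follow release.
5. Compare areas under the curves across three independent experiments. Smaller areas suggest cohesion.

These settings are lightly tested, so adjust them until the control disperses gradually.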